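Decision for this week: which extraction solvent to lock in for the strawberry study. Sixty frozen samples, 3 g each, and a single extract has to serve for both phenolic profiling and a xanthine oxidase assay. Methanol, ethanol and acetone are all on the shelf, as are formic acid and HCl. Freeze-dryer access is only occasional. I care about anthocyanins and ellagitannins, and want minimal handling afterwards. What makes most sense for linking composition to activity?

I'd lock in acetone, water and formic acid at 70:29.5:0.5. Aqueous acetone generally recovers ellagitannins better than the alcohols and extracts strawberry anthocyanins well, so the activity will reflect both classes. It costs one evaporation step, but needs no freeze-drying. Skip HCl, which encourages hydrolysis during concentration.

1. Grind the fruit frozen and homogenise each 3 g in 12 mL of cold solvent. Sonicate for 10 minutes, keeping it cold and shaded.
2. Centrifuge at about 4,000 g for 10 minutes, re-extract the pellet with 8 mL and pool.
3. Remove the acetone promptly under vacuum or nitrogen at 35 °C or below, since anthocyanins react with it on standing. Stop at the aqueous residue, because dried tannins redissolve poorly.
4. Make up to 10 mL with water, centrifuge and freeze separate HPLC and assay aliquots at −80 °C. Express both results per gram of fresh fruit.
5. Profile anthocyanins at 500 to 520 nm and ellagitannins at 260 to 280 nm.
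6. Assay a dilution series in 100 mM phosphate at pH 7.5, checking the pH at the highest dose. Follow uric acid kinetically at 295 nm in UV-transparent plates, with enzyme-free extract blanks, a no-fruit process blank and allopurinol.

If evaporating sixty extracts is impractical, use 70% methanol with 0.5% formic acid and dilute it directly for both analyses. Expect lower ellagitannin recovery, and keep methanol at about 1 to 2% in the assay, matched in the controls. That dilution may leave too little inhibition to measure. Ethanol is mainly worth choosing if you are developing a food ingredient.

Before committing, take spare strawberries through the whole procedure this week. Run pilot extract equivalent to 20 to 35 mg of fruit on reducing SDS-PAGE with Coomassie too, since acidified methanol extracts of apple retain thaumatin-like protein, which may itself inhibit some enzymes. That may not hold for your fruit, solvent or enzyme, but if you see a clear band, separate it by gel filtration and assay both fractions before crediting the phenolics.

Then extract in randomised batches of about twelve, each with a portion of one pooled homogenate, so batch drift can't pass for a link between composition and activity.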